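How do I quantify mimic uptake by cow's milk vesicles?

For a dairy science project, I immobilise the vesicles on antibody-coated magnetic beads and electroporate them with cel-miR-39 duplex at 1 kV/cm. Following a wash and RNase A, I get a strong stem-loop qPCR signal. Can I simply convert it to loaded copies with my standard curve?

That would also count duplex stuck to the beads, which partly survives your cleanup and can swamp real uptake. Coat the vesicle-bearing beads with poly(A) carrier, at 25 µg/mL for 5 minutes, before introducing any duplex. Prevention works better than harsher washing. Then measure reference-normalised enrichment over an equally blocked, unpulsed sample. With less background, try 3 kV/cm too, since it can load more than your current setting. These conditions are unproven for milk, so check that carrier reduces the no-pulse reading and that stronger fields increase enrichment.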